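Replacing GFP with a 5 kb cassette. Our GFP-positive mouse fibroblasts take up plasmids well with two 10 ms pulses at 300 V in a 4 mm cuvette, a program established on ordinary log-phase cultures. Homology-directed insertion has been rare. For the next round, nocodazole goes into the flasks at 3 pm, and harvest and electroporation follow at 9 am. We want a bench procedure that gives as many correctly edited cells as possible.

The program was established on cycling cells, but these will have spent 18 hours in nocodazole. Arrested fibroblasts tolerate pulses poorly, and 300 V can kill most of them.

1. Move dosing, at 0.7 µg/ml, to 6 pm. Fifteen hours is easier to survive than eighteen.
2. Combine two million cells with 20 µg ethanol-washed plasmid in 250 µl Opti-MEM. Clean DNA helps survival.
3. Lower the voltage to 250 V, spacing the two pulses 10 seconds apart. This matters most, and should keep most cells alive.
4. Bracket that setting with 225 and 300 V, alongside an arrested, unpulsed control, to find your highest live transfected count.
5. Consider dropping the arrest, which barely improves insertion. Pulse untreated cells normally with 7 µl of 2.5 mg/ml nocodazole in the 250 µl, then plate without drug. Apparent knock-in may rise about fourfold.
6. Run a matched DMSO cuvette, because support is limited to one reporter system and laboratories disagree.
7. Score around day ten and sequence both junctions, since deletions also extinguish GFP.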